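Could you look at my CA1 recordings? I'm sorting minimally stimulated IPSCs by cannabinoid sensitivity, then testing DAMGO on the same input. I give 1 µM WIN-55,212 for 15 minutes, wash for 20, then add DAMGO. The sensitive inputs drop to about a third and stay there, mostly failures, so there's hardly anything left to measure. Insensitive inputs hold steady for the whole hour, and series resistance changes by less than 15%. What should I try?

I'd shorten the WIN application. It's very lipophilic and barely washes out after 15 minutes, but classification needs only a partial dip. Stable series resistance and steady insensitive inputs argue against rundown.

Perfuse submerged 300 µm slices at 10 to 12 ml/min and 32 °C. Give 1 µM WIN for 2 minutes, compare the averaged dip with equally long baseline windows, and wash for about 5 minutes. Add DAMGO only once amplitude is stably back at baseline. Recovery isn't guaranteed, so pilot this, and include some DAMGO-first controls.

If that fails, give WIN last. Take a baseline, apply 1 µM DAMGO for about 5 minutes, wash for 15 to 20, then classify against a fresh baseline. If DAMGO recovery is incomplete, reverse it with 1 µM CTAP. Collect at least 50 sweeps per steady condition and always include failures.

There are two other options:

- Use depolarization-induced suppression of inhibition (DSI). Step to 0 mV for 2 to 5 seconds and look for suppression that recovers within about a minute. Keep internal EGTA around 0.1 to 0.2 mM, average three to five trials, and confirm with WIN at the end.
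- Chase WIN with 2 to 5 µM AM251. Reversal is slow and can overshoot by removing tonic CB1 inhibition, so treat both groups alike.

WIN also sticks to tubing, so replace the drug line or flush it with ethanol and then water, and use a fresh slice each time. Expect the larger DAMGO effects in the insensitive inputs, since mu receptors are concentrated on PV cells. I wouldn't count your existing sensitive inputs as DAMGO negatives, given the floor effect.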